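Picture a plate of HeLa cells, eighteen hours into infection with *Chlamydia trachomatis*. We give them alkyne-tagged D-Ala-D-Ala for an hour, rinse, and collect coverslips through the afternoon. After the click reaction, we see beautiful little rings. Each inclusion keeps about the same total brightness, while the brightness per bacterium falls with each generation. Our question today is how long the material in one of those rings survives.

Answer "at least a generation" and you could overestimate its lifetime roughly tenfold. Think of a sink with the tap running: a steady water level tells you little about the drain. Here the tap is probe left inside the cells, and it keeps running even against excess unlabeled dipeptide.

So we close the tap. We confirm that 125 µM MP265, a reversible MreB inhibitor, prevents labeling, and then add it after the rinse, with vehicle and competitor wells for comparison. We fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Fit background-subtracted fluorescence per whole inclusion to A·exp(−kt) + C, and ln(2)/k gives the half-life. Expect minutes.

Now reopen the tap. Wash the drug out of spare wells after an hour, add no probe, and look 30 and 60 minutes later. If rings reappear, stored or recycled label was available all along.

We still need a counterstain, a viability assay and a second inhibitor. And because drugs might change degradation, we call our result label loss during synthesis arrest.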